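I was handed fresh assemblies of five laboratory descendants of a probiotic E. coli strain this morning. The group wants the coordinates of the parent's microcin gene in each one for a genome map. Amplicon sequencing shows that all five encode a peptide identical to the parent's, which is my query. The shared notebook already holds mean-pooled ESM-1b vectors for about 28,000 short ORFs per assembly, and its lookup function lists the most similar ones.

The routine choice is cosine similarity, whose weakness with these embeddings is that a distant family member can sink below unrelated ORFs in a whole genome. If I were hunting divergent peptides, I would use Manhattan or Euclidean distance on unnormalized vectors and distrust an empty cosine result.

However, the amplicons tell me that my target is identical to my query. The same sequence gives the same embedding, so its cosine will be one, apart from rounding, and no competitor can score higher. Divergence plays no part here, and I will use cosine as usual.

I will embed the parent's full-length peptide with the notebook's settings, sort each assembly's ORFs by decreasing similarity, align the best hit to the query, and record its coordinates. Reports on how these metrics perform are mixed, but that alignment checks my answer directly. If an exact match fails to appear, I will look for an assembly gap or an ORF extracted from a different start codon.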